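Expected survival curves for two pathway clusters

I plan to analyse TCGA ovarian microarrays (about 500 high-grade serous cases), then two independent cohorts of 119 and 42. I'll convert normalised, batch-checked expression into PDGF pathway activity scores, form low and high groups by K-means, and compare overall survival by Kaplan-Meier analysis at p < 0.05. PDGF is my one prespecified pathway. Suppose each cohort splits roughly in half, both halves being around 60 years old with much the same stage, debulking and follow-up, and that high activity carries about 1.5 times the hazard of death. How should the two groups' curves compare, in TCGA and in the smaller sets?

Your score begins as RNA from bulk tumour, which includes fibroblasts and vessels rich in PDGF receptors. High activity may therefore partly reflect stromal content. That could matter considerably for the biological explanation, but it would not remove a survival difference between the groups you measure.

K-means then reduces the score to two labels, losing the variation within each half. This could dilute an association, but your hazard ratio of 1.5 already describes the resulting groups. The clustering never sees survival, the pathway is prespecified and the main clinical factors are balanced, so there is little reason to expect a manufactured difference.

Finally, the log-rank test draws its information from deaths. Assuming that roughly 55 to 60% of patients die during follow-up, you would have about 290, 70 and 24 events. That gives rough powers of 90 to 95%, 40% and 15 to 20%, respectively, which is the main practical limitation.

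You should expect the high-activity curve to fall faster and lie below the low-activity curve. With proportional hazards, when 50% of the low group remain alive, about 35% of the high group will. Median survival might be roughly 35 to 40 months against 50 to 55. TCGA should show clear separation with p < 0.05. The 119-patient cohort will probably show the same ordering but miss significance more often than not, while the 42-patient curves will be coarse, may cross and will usually be nonsignificant. Judge replication by the hazard ratios and their confidence intervals.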